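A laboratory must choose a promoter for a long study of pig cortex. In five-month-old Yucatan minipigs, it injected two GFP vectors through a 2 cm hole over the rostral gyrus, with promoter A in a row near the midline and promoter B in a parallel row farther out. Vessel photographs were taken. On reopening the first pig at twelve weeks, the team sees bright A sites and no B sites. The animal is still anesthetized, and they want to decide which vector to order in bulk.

Question 1. Does this observation justify ordering A?

No, because promoter is confounded with position. As a young pig's skull remodels, bone can cover the lateral cortex within one to three and a half months while medial cortex remains exposed. The B row could be glowing out of sight.

Question 2. What should the team do before ranking the promoters?

They should match the vessels to the original photographs and follow them toward the B sites. Where those vessels pass beneath the lateral rim, they should extend the hole, resecure any protective disk, and image with the settings used for A. A site counts as negative only if it is exposed, clearly viewed and still dark. Otherwise, an unseen site is recorded as unobserved.

Question 3. How should they arrange a confirming experiment?

Both vectors belong in the medial half, alternating from front to back and clear of the sagittal sinus and its veins. The evidence for this placement is qualitative and gives no safe margin, so they should measure each site's distance from the rim at both operations.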